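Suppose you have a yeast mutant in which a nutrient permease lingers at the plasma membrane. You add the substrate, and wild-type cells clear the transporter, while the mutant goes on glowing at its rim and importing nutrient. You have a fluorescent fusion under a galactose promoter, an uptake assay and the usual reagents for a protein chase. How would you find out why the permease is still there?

Either it leaves slowly, or it leaves and comes back. Your reflex will be to put cycloheximide in every tube, but that can remove the second possibility before you look. The uracil permease Fur4 recycles well in the sorting mutant vps37Δ, and the drug makes that recycling undetectable.

So, to see recycling, switch the promoter off with glucose, drive the permease inside by carbon starvation, and restore glucose without the drug. Watch for an hour as the rim and uptake recover. Give a sister culture 0.1 mg/ml cycloheximide at refeeding, because the evidence for the block is narrow and you must confirm it for your cargo.

Once it is confirmed, you have a tool. Begin with permease at the surface, and trigger removal with substrate in one flask and cycloheximide in another. Plot the logarithm of remaining uptake against time for mutant and wild type. If the mutant is slow even in the drug, suspect internalization. If it is slow only with substrate, suspect recycling, although a small internalization defect could escape you.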